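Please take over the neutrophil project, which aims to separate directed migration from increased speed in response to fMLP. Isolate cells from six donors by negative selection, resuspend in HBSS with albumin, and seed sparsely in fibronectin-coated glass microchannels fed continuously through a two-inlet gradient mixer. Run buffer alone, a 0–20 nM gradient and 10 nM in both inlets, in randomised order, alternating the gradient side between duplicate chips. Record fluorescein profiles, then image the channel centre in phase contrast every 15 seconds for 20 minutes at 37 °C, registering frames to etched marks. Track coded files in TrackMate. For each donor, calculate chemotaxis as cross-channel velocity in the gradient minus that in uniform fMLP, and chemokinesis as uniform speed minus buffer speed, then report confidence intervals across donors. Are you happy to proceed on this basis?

Continuous flow is the first thing I considered, because a gradient mixer needs cells that stay attached and crawl under shear. Neutrophils can do this on fibronectin, although flow may bias them downstream. Your directional measure runs across the channel, however, and the uniform condition experiences the same flow. Alternating the gradient side also cancels a fixed sideways bias, while the etched marks take care of stage drift. Perfusion has the further advantage of limiting ligand depletion and, together with sparse seeding, signalling between cells.

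The concentrations also fit the question. The centre of a 0–20 nM gradient sits near 10 nM, so the uniform control approximately matches the stimulation of the cells being imaged. This is a range in which neutrophils normally respond well, without the strong desensitisation expected at much higher doses. Fluorescein and fMLP are similar enough in size for the dye to be a reasonable guide to the profile. Faster random movement would widen the spread of displacements, but would not give an appreciable signed velocity towards the source in the channel centre.

Neutrophils are quick, short-lived and easily activated, so I also weighed tracking and handling. At a rough speed of 10 to 20 µm per minute, they move about 2.5 to 5 µm between frames, less than a cell diameter, which should allow reliable linking in sparse fields. Negative selection and albumin limit unintended activation, and randomised order spreads ageing across conditions. Unstimulated cells may attach less firmly, so the speed comparison describes adherent cells, but that is the population this assay is meant to study. Centroid jitter may slightly inflate buffer speeds, though probably by little relative to the fMLP response.

I am happy to proceed as planned. I am reasonably confident that the two contrasts will distinguish directed migration from increased speed under these conditions, and none of the remaining risks looks large enough to justify changing the protocol.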